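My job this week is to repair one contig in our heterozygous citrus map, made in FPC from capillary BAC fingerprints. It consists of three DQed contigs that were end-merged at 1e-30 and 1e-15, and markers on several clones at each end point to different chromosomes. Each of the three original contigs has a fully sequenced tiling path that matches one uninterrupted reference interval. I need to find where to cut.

I would distrust a merge audit if a false join could be hiding in the initial build, having survived the DQer. About 20% or more questionable clones can flag that, though labs' results are mixed and I would check the flag against anchors. Here, however, sequence already shows that all three original pieces are sound. That leaves the two merges. I will inspect the 1e-15 join first, then the other, undo whichever connects unrelated reference intervals, and confirm that each resulting piece maps to one place.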